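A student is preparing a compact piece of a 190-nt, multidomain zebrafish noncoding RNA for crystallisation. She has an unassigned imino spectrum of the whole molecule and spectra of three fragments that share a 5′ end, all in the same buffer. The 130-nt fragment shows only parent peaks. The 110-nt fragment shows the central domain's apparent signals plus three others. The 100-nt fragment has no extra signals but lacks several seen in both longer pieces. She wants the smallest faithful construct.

**1. Most people would first settle for 130 nt. Why keep cutting?**

Folding can recover in shorter fragments, probably because mispairing leftovers are removed. She should continue asymmetric 10-nt cuts beyond the failures.

**2. Which interval deserves a closer look?**

Extra peaks at 110 and missing peaks at 100 bracket a possible solution. She should make 101 through 109, since one nucleotide can matter in ways models miss.

**3. How should she choose?**

She should take the shortest with every core peak and no new ones, try trimming its 5′ end, and confirm by NOESY overlay.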